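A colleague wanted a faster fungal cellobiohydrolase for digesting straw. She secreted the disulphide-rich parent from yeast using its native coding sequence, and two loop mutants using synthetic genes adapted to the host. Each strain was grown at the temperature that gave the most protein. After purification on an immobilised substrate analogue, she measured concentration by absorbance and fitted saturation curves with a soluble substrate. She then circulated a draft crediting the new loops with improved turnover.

The draft's conclusion does not yet follow. When an enzyme folds with difficulty, gene version and growth temperature alone can alter apparent turnover severalfold. Capture through the active site shows that molecules bind, but sluggish ones may be collected and counted with the rest. Choosing conditions by yield is no protection, since the most productive culture can give poorer enzyme.

The essential revision is to introduce both loop changes into the parent's own gene and express all three at one temperature. She should pick that temperature by comparing the purified parent's activity per milligram at two settings, then keep the strain background, induction and purification constant.

She should also repeat the preparations from separate cultures, because small fitting errors reveal nothing about batch quality. If sites can be titrated, Vmax should be divided by their concentration. A promising mutant-to-parent ratio should survive remaking both under a second condition.

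This caution rests on limited evidence from one bacterially expressed protease, so its size in yeast needs checking with her own parent. Meanwhile, the draft should call its constants apparent and acknowledge the confounding.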